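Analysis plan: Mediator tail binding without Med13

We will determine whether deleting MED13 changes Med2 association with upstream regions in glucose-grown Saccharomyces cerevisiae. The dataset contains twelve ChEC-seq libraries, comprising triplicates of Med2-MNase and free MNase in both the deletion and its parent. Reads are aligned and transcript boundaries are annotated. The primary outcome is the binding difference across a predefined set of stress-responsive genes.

A quick fusion-to-control ratio could report Med2 loss when the deletion merely increased free-MNase expression or cleavage. Equalizing read totals does not prevent this.

If westerns or scaled control profiles differ by genotype, we will reference each gene to its own accessible, unbound transcription end site in the same library. We will compute E = log2(signal in the 500 bp before the transcription start / signal in the 500 bp centered on the end), then mutant E minus parental E. Free MNase will receive its own E, solely as a negative control. A comparable shift there will preclude a binding claim.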